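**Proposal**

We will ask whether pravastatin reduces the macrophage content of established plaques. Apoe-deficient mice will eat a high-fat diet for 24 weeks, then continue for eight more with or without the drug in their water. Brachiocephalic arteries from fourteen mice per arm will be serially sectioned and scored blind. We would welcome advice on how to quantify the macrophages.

**Review**

Your treatment may change what the cells express as well as how many there are. When detection rests on a trait that only some targets have, abundance and type become confused. Genome screening offers a warning: *Yersinia enterocolitica* carrying the *ail* gene can be scored as lacking it, probably because the database holds too distant a version.

The customary Mac-2 (galectin-3) stain would be your narrow reference, and macrophages without that protein your missed carriers. Your advanced, untreated plaques would lose the most cells from the count, so an effective drug could look useless or even harmful, however well you blind the scoring.

Mac-2 labels only a subset of plaque macrophages, whose share drops with progression and increases under pravastatin. Please specify CD68 as the measure of total content. Co-stain for galectin-3 with a nuclear counterstain, and count across the full plaque in three to five sections per animal. List the proportion of CD68-positive cells carrying galectin-3 as a separate outcome describing phenotype.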